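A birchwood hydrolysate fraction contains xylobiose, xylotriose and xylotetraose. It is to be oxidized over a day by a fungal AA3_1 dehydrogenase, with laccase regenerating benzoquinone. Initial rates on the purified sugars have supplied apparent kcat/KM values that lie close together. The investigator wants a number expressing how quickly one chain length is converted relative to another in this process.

Begin with two sugars, A and B, drawing on the same free oxidized enzyme E. Writing k for kcat/KM, simple competition gives

d[A]/dt = −kA[E][A] and d[B]/dt = −kB[E][B].

Division removes [E], leaving d ln[A]/d ln[B] = kA/kB. Integrating, with f as the fraction converted, yields

S = ln(1 − fA)/ln(1 − fB) = kA/kB.

Inserting the existing constants assumes that brief assays on lone sugars describe a long, shared reaction. That can fail, with longer chains favored beyond the prediction, even when separate progress curves match. The cause is unknown, and the evidence is mostly semi-quantitative and confined to one enzyme acting on short chains. S must therefore be measured from conversions in the same vessel, under process conditions. The procedure follows from this.

1. To isolate the effect of mixing, run each sugar singly and all together, in triplicate. Start with 5 mM of each, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. To keep loading comparable, supply about 1 mU of dehydrogenase per micromole of reducing ends, tripling both enzymes for the mixture.
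3. Because the logarithms become useless as f approaches one, sample partway. Try 1, 3 and 7 hours, plus 24 hours, and adjust after a pilot.
4. Because f = acid/(acid + sugar), quantify both for every chain. Use hydrophilic interaction chromatography with evaporative light scattering detection and individual quadratic calibrations. Make acid standards by exhaustive treatment with oligosaccharide oxidase and catalase.
5. Because the equations allow loss only by oxidation, confirm that each sugar and its acid sum to a constant. Hydrolases would break this balance.
6. Calculate S at each partial conversion and compare it with kA/kB, carrying both uncertainties.

If S drifts, repeat with added products. Purely competitive product inhibition cannot explain a drift, since it only lowers [E], which cancelled.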